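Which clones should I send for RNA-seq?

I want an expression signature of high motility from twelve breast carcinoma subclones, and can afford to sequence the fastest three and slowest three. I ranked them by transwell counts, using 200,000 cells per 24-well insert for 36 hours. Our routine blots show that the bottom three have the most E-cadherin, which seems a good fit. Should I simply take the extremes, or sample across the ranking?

Recheck the ranking before paying for either design. With typical 15 µm cells, your seeding covers the whole membrane. Clones rich in E-cadherin can reaggregate there and stay on top, even if they move well alone. Your signature could end up describing stickiness.

Rerun all twelve at about 20,000 cells per insert and fix early, with 200,000 in parallel. Pilot high and low E-cadherin clones at 4, 8 and 16 hours, keeping below the doubling time. View the upper surfaces before swabbing, and use the earliest countable time at which the sparse cells are still mostly separate. For slow clones, score entire membranes and use more inserts before raising cell number or time.

At each density, divide every clone's count by that of one reference clone fixed at the same time. If the ratios agree, crowding is unlikely to be driving the order, and you can sequence the extremes. If they shift, choose from the sparse ranking and report both. How often rankings flip is not established, so yours may well hold.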